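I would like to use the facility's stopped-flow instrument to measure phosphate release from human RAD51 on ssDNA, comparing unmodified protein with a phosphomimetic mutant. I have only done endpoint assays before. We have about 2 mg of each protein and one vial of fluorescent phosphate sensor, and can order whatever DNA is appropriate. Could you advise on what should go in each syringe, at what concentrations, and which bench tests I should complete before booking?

I would mix RAD51 and ssDNA from one syringe with ATP from the other. These starting concentrations assume 1:1 mixing:

- Syringe A holds 4 µM RAD51, poly(dT) at 12 µM nucleotides and 10 µM sensor. Poly(dT) avoids secondary structure, and this matches the binding site size of three nucleotides per monomer.
- Syringe B holds 1 mM ATP and 10 µM sensor.
- Both contain 25 mM HEPES pH 7.5, 50 mM KCl, 5 mM magnesium chloride and 1 mM DTT, with glycerol matched. Avoid calcium, which suppresses hydrolysis.

Work at 37 °C. Assuming the sensor is MDCC-PBP, excite near 430 nm with a 455 nm long-pass filter. Collect about five traces each at 10 and 200 seconds. A 1 mL load uses about 150 µg of RAD51, so you can afford roughly ten per protein after pilots.

Before booking, do these tests in a fluorimeter or plate reader:

- Calibrate the sensor with 0 to 5 µM phosphate in the full buffer, and repeat this on the instrument.
- Test every component for phosphate, especially ATP and protein stocks. If necessary, add a mop of 200 µM 7-methylguanosine and about 0.01 U/mL purine nucleoside phosphorylase, checking that it doesn't reduce your measured rate.
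- Measure both proteins with and without DNA. Expect roughly 0.2 ATP per minute per unmodified monomer on ssDNA, or 0.4 µM phosphate per minute here.
- Try 1, 2, 3, 6 and 10 nucleotides per monomer for both proteins, and work near the maximum, running both ratios if their optima differ. On phage ssDNA, excess DNA can lower the unmodified protein's rate and hide a mutant's defect, though poly(dT) in this buffer may simply plateau.
- Double the ATP to confirm saturation, particularly for the mutant.

RAD51 is slow enough that these tests will give you steady-state rates, so the stopped-flow's value is in resolving an early lag or burst. If the protein loses activity or aggregates without nucleotide, put it with ATP just before loading and mix against DNA, bearing in mind that the trace then includes filament assembly.

The sensor will probably run out first, as each pair of 1 mL loads takes 20 nmol, so check your vial size. On the day, soak the flow path with mop for 20 minutes beforehand.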